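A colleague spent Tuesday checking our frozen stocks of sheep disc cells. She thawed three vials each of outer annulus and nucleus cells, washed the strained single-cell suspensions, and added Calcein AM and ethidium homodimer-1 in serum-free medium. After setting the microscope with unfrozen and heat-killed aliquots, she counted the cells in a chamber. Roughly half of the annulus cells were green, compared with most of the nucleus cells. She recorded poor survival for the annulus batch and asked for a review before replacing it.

Her reading is sound. A low green count from outer annulus deserves suspicion when the sample is a piece of tissue. There, the dense matrix appears to keep Calcein AM from living cells while ethidium still marks dead ones, so healthy material can look nearly dead. Such pieces need a fresh control from the same region and, if that stains poorly, collagenase pretreatment.

She stained single-cell suspensions, however. No dense matrix stood between the dye and the cells, so that explanation does not apply. An extra hour in collagenase would only add handling to cells that have just been thawed.

The usual calculation, 100 × green/(green + red), is appropriate, and she was right to set the microscope with both living and killed aliquots. She should enter the value for each vial, along with the mean and range for each cell type, and label these as viability immediately after thawing. If the annulus batch falls below what her experiments require, she can go ahead and replace it.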